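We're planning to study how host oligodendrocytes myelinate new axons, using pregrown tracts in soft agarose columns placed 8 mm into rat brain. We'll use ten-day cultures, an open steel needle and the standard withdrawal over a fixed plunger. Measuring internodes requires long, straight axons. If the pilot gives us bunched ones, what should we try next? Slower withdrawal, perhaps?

Look earlier in the operation, when the needle is moving inward with nothing over its end. That is how one takes a core sample: the surrounding material slides into the tube. If the tube is already occupied and blocked at the rear, its occupant gets compressed.

Brain can do this to an axon column through an opening as small as 420 µm. Your tracts would then be crumpled before withdrawal started, and you could spend many animals adjusting its speed without gaining a measurable internode.

Try a breakaway sheath next, or better, in the pilot itself. Fuse one end of a snug polymer tube, shorten the fused part to 0.5 mm, and slit it lengthwise in three places. The slits let air escape during fitting and give the seal somewhere to rip. Once the design works in a gel phantom, put a sterile sheath on the loaded needle and go to full depth. Hold the needle rigid, pull the sheath up with forceps so the tip emerges, and then remove both with the plunger held on its own arm. Examine a few grafts immediately in thick, cleared slabs, where the axons should look as extended as they did before loading.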